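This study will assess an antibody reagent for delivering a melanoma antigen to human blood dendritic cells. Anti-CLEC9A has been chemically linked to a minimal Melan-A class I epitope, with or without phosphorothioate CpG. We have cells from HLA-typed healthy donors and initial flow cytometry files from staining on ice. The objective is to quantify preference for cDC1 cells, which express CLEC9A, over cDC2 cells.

Rationale. Receptor distribution may overstate selectivity, because exposed cargo can bind cells independently. The peptide evidence is largely qualitative and concerns one epitope in mice, so we will test for the effect without assuming that Melan-A shares it. CpG will be examined as a separate route.

Controls and dose. Each donor's subsets will be stained with cargo-free antibody, each conjugate and isotypes bearing comparable cargo. An unloaded isotype cannot reveal cargo binding. Each reagent will be titrated over approximately 0.3–120 nM to find a subsaturating concentration, since coupling can move the binding curve.

Primary analysis. Competition will determine how binding is attributed. Cells will receive 100 µg/ml unlabelled anti-CLEC9A, 15 µM free unbiotinylated epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide 15 minutes ahead of the conjugate. Mixtures will also be run to uncover routes masked by others.

For every donor and subset, we will report (unblocked − blocked)/(unblocked − background) from median fluorescence. These fractions will not be forced to sum to one.

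Interpretation. We will attribute binding to the epitope if free peptide largely clears the isotype-peptide signal and partly reduces the targeted signal. Loss of staining with the oligonucleotide competitor will implicate CpG. If receptor blockade is complete and loaded isotypes remain near background, we will retain the design.

Redesign. Peptide binding will prompt a genetic fusion with full-length antigen where feasible, or otherwise a longer peptide. The replacement must meet the same blockade and isotype criteria. It will be retested after CpG attachment, which can undo the improvement.

Function. Binding will not be reported as evidence of better immunisation. That claim will require uptake and T-cell priming measurements against the matched isotype conjugate in a suitable in vivo model, such as humanised mice.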